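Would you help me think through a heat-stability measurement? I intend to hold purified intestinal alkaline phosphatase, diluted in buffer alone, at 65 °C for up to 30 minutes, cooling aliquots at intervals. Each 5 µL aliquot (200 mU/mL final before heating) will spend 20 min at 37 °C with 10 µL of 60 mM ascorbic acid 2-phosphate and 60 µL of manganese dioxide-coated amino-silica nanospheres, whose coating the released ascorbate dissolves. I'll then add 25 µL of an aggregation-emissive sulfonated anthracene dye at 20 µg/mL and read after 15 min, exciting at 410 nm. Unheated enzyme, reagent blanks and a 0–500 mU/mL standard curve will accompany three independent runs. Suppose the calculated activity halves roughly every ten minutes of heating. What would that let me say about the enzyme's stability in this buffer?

You could say that the enzyme loses activity with an apparent half-life of about ten minutes at 65 °C, in this buffer and at this concentration. Repeated halving fits first-order inactivation at roughly 0.07 per minute, leaving about 100, 50 and 25 mU/mL after 10, 20 and 30 minutes.

Those values all fall within your standard curve, which accounts for any curvature in the fluorescence response. Heat cannot be damaging the substrate, coating or dye, because they meet only cooled aliquots. Some enzyme might refold on cooling, but that would be counted as surviving activity, so your half-life describes the lasting loss, which is the usual practical measure of heat stability.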